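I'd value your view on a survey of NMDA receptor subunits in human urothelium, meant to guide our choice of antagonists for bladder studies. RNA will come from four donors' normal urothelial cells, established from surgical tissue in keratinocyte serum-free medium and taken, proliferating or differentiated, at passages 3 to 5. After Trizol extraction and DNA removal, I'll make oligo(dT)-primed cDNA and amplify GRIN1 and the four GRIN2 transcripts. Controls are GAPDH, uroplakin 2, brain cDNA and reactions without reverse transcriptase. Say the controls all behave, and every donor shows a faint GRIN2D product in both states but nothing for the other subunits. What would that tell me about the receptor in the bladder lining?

Let's ask what a band actually measures. It reports a stretch of RNA, and endpoint PCR can make a faint product from very few copies. Our controls without reverse transcriptase argue against genomic DNA, and sequencing would confirm the product's identity. But cells with no NMDA receptors could easily give this band through low-level transcription. The decisive result is GRIN1, because every NMDA receptor needs GluN1, and GluN2D cannot form a channel alone.

Could we have missed GRIN1? Oligo(dT) priming can under-represent sequences far from the tail, and brain is an easy positive control because the message is abundant there. Still, provided our primers target exons shared by the splice variants, a working assay should detect enough message to support a substantial receptor population. Consistent absence in four donors makes a technical miss unlikely.

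Could culture have switched it off? Passaging does change expression, and losing GRIN1 would be enough to change our conclusion about the tissue. However, these are normal, early-passage cells, and the differentiated cultures express uroplakin 2. If the receptor belonged to the ordinary urothelial programme, we would expect it in at least one state. We would need it to depend on something culture lacks, such as innervation, which is possible but has no support in these results.

So we would conclude that these cells have a little GRIN2D transcript and very probably no functional NMDA receptor. The likeliest reading for the native lining is the same, although that is an inference, best checked by testing GRIN1 in freshly isolated bladder urothelium free of stroma. We have no basis for choosing a GluN2D-selective antagonist. Any antagonist effect in these cultures should first be suspected of being off-target, while effects in whole bladder could involve nerves or other cells that we have not surveyed.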